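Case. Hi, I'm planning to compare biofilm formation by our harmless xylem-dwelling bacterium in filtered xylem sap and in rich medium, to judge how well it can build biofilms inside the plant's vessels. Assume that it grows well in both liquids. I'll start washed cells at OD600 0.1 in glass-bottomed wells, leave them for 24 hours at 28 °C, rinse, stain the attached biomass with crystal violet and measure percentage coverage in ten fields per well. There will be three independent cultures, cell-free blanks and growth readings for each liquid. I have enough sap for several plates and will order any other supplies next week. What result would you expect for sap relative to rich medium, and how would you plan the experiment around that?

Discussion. It is natural to expect more biofilm in sap, since it is the bacterium's home and lean conditions often encourage attachment. Before relying on that, I would ask what else could decide the coverage in your wells.

Poor growth is excluded by your assumption, and the growth readings will reveal differences in yield. Stained deposits from either liquid will appear in the blanks. Washing the inoculum deals with carryover, and three cultures give real replication provided you average the fields.

The harder problem is that sap reproduces only the chemistry of a vessel. Inside the plant, cells attach to cellulose and lignin while moving liquid continually delivers dilute nutrients and oxygen. In a still well they get bare glass and a single helping of food. Good growth in suspension does not show that they can build an attached layer there, and in some bacteria shear itself strengthens adhesion or stimulates matrix production. Sap might yield loose clumps that rinse away, while rich medium leaves more stain simply because more cells settle. You could then conclude that a capable coloniser makes poor biofilms in its own habitat, and none of your controls would expose the error.

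Would more plates or a longer incubation help? They would repeat the same mismatch. Flow over a wall-like surface addresses it directly, and you have not yet ordered supplies. Sap consumption is the obvious objection, but several plates' worth should feed narrow channels if you recirculate it.

My prediction, held with modest confidence because species differ, is that static sap will give patchy coverage no greater than rich medium, and quite possibly much less, even if the organism colonises vessels well. I expect sap to perform better under flow. So order small flow channels, give them a thin cellulose coating, borrow a pump, and make slow perfusion with each liquid your main comparison. Keep your cultures, growth readings and staining, with the blanks now run in coated channels. Use just one plate for the original static assay, and save the remaining sap for the channels.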